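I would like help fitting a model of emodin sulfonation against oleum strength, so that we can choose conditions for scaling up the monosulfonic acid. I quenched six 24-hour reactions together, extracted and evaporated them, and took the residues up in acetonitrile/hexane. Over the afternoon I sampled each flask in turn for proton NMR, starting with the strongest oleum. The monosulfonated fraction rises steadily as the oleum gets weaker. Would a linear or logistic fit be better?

Your flasks stood in acetonitrile/hexane for different lengths of time, and the weakest oleum had the longest wait. That alone could produce your trend. In those solvents at room temperature, crude di- and trisulfonated emodin revert to a single monosulfonic acid in roughly three hours, with no lasting disulfonated isomer. Either fit could therefore attribute an effect of waiting to oleum strength.

Resample the first flask, then repeat the strongest and weakest conditions with matched timing. Take a spectrum immediately after workup, noting the time since quenching. Stir each complete, unneutralized crude in the same solvent mixture and measure again after one and three hours, covering both layers and any precipitate. Divide each integral by its proton count and compare it with an internal standard treated likewise. Look for free emodin as well, since an increase signals excessive desulfonation.

Choose your scale-up conditions by the amount of monosulfonic acid present after convergence. You may have little trend left to model. The roles of residual acid and water remain untested, so confirm the endpoint again at the larger scale.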